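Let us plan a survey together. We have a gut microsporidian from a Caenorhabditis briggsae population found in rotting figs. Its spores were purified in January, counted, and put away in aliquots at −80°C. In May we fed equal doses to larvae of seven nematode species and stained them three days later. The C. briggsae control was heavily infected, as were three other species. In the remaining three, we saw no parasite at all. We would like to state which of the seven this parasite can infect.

Announcing four hosts and three non-hosts could make the host range look narrower than it is. Spores kept at −80°C can lose the ability to infect a barely susceptible species while still infecting an easy one. Our control shows that the spores were good enough for C. briggsae, and a harder host may demand more of them.

So we keep the four positives, and we retest the three negatives with spores that have never been frozen, on the day we purify them.

Keep the parasite growing in live worms, and time your larvae for purification day. Purify the spores, filter out worms and eggs, count, and plate. A short wait on ice is reasonable, but nobody has established a safe storage period.

Divide that preparation equally among the species, with C. briggsae and spore-free plates alongside. Use at least two strains of each species, and add a higher dose. Score meronts and spores after about 72 hours at 23°C, then look at the negatives again at 120 hours. Run perhaps three rounds, purifying anew each time. If you stagger species, each group gets its own preparation and controls.

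Write down spore age, storage history, and infected and total counts. Call a species infected only by fresh spores weakly susceptible. For one that stays clear, say that no infection was detected under these conditions. With none infected among n animals, the 95% upper bound is about 3/n, for that inoculum alone.

The evidence for this storage effect is thin. We don't know its speed, whether freezing or age causes it, or whether extra spores compensate. You can check your own stock by testing one preparation fresh and after storage, with identical doses and strains. Include the least susceptible host that fresh spores infect, and make it your sensitivity control from then on.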